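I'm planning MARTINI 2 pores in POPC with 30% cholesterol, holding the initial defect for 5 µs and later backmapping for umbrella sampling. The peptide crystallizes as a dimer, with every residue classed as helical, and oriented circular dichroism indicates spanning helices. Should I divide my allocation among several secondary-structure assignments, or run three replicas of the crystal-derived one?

Cholesterol can delay peptides in lining the defect, but your 5 µs hold allows for that. The subtler issue is that replicas built from one input can agree while sharing its error. In this workflow, a crystal kink copied as a hinge can trap U-shaped peptides through backmapping and inflate the free energy. Labs report mixed results on that, so check for it when working with a kinked peptide.

It requires a break in the helical assignment, though, and your crystal supplies none. Copying it already gives the continuous helix that your spectra support. Take the second option: run three independent preparations with that assignment, equilibrate each window for 500 ns before backmapping, and include the usual bare membrane control.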